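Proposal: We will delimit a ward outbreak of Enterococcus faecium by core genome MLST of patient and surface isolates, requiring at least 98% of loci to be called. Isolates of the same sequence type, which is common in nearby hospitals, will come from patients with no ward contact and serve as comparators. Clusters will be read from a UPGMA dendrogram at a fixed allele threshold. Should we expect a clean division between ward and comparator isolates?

Review: Many reviewers would ask about incomplete profiles, but the 98% requirement largely answers them. My reservation is that the group is being drawn from a widespread background of near relatives. A recently founded branch carries only a few changes of its own that all members share, while its members go on diverging. Counting differences lumps both kinds together, so a stranger can score closer than a sibling.

Here the regional lineage supplies the strangers. A comparator might cluster with the ward before a divergent surface isolate does, and an imported infection might likewise be counted as ward transmission. Both thresholds and UPGMA can over-include in this way among PFGE-matched Listeria. I can only suspect the same for this collection, but I would not promise a clean division.

Please check whether ward-to-comparator distances overlap those within the ward, and define membership by clade even when the counts are very low. Sample the surfaces generously, add an outgroup, and build a rooted neighbor-joining tree, which tolerates unequal rates, from assembly-based or combined allele calls. The comparators should lie outside the clade of surface isolates and linked patients. Budget for confirmation by whole-genome SNPs, mapped to a close, preferably closed reference, with recombinant regions removed and a bootstrapped maximum likelihood tree. Settle each patient's status alongside the admission records.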